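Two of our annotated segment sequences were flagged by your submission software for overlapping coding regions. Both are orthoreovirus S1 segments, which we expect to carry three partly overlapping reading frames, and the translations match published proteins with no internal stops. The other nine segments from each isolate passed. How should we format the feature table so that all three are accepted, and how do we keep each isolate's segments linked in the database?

Three overlapping reading frames are normal for S1 in avian and some bat orthoreoviruses, so keep your coordinates. In the five-column, tab-delimited table, give each frame its own gene and CDS feature, including the stop codon, with a distinct product name (typically p10, p17 and sigma C). Avoid a single gene spanning all three.

Add a note to each CDS, such as "overlapping reading frame in tricistronic segment". If the flag persists, ask for curator review and cite a published accession with the same arrangement. No translation exception is needed.

To link the segments, give all ten identical organism, isolate and collection details, each with its own segment qualifier. Register one BioSample per isolate under a shared BioProject, and submit the segments together, which usually gives consecutive accessions.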